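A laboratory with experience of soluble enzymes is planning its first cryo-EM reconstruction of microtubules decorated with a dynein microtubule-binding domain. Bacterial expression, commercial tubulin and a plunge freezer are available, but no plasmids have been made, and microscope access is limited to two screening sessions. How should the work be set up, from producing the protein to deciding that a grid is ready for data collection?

Start with a construct locked in the high-affinity state, because the isolated domain often binds too weakly for full decoration. I would use a monomeric seryl-tRNA synthetase fusion holding the stalk in the alpha register, copying the published mouse 85:82 junctions exactly. A disulfide-locked stalk is an alternative if the fusion causes crowding. For yeast dynein, fuse Dyn1 3019 to 3309 (starting at 3015 gives the weak register) and lock it with a K3077C/A3250C disulfide in non-reducing buffers, or graft 3097 to 3220 onto the synthetase's own coiled coil.

- Express in E. coli overnight at 18°C, then purify by nickel affinity and gel filtration. Exchange into low-salt buffer shortly before use.
- Polymerize tubulin with GTP at 37°C and stabilize with 20 µM taxol. Choose GMPCPP if you want mostly 14-protofilament microtubules.
- Before booking the microscope, confirm saturable binding by co-pelleting, including a control without microtubules.
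- Adsorb 2 to 5 µM polymerized tubulin to glow-discharged holey grids for a minute. Apply 20 to 40 µM binder twice, then blot for 3 to 5 seconds at 25°C and full humidity. Never put the microtubules on ice.

Use the first session to compare concentrations and blot times against an undecorated control. Use the second to check improved grids and record a few hundred movies.

A grid is ready when it has plenty of thin ice, several straight, separate microtubules per image, a clearly strengthened 8 nm layer line, and 2D classes showing one bound domain per tubulin dimer. Save that very grid for collection, since duplicates vary.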